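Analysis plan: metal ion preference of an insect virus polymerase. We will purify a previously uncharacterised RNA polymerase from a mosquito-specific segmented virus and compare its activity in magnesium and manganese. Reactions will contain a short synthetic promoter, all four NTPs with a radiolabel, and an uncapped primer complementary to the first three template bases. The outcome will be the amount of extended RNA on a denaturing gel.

The primer's third match needs checking. With Tilapia Lake Virus polymerase, an uncapped three-match primer yields nothing detectable in full NTP mix, whereas a two-match primer works. Whether our enzyme shares this is unknown.

We will first run both overlaps on one gel in three conditions: a partial mix lacking the nucleotide pairing at +1 but allowing both to extend and label, that mix with increasing missing nucleotide, and the full mix. We will sum extended products, since stalled bands can simply lengthen. If both persist, either serves. If only the three-match product disappears, we will use two matches.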